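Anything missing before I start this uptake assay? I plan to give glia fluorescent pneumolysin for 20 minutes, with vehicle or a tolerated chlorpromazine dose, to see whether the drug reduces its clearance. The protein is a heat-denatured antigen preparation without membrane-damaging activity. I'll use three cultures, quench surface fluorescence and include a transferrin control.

Best answer: Most readers will ask about protein stuck outside the cells, but your quench covers that. What caught my eye was an inhibitor paired with a pore former, since a drug can make otherwise survivable wounds harmful. With higher doses of active pneumolysin, chlorpromazine increases glial cytotoxicity and no longer blocks stimulated membrane uptake, which can falsely suggest pathway independence.

That interaction requires toxin injury for the drug to aggravate. Your denatured protein causes none, and is simply cargo here. There is no lytic threshold to stay beneath, and no reason to add a toxin titration.

Run it as written. Confirm that transferrin uptake falls, compare internal fluorescence between drug and vehicle within each culture, and report the result as applying to the denatured antigen.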